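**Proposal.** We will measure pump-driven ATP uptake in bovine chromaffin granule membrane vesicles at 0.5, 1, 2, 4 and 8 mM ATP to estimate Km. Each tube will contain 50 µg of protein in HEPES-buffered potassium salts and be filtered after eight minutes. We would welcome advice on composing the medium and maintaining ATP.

**Review.** A single medium would put the same abundant salt behind every point, and anything that plentiful can influence what it supposedly just supports. Gold nanoparticles, for instance, make lipid vesicles leak in saline but scarcely in sucrose, so the salt's contribution gets charged to the particles.

Here chloride's contribution would be charged to ATP. A level suited to your highest ATP would depress the lowest points and distort Km.

Specifically, the chloride optimum climbs roughly linearly with ATP, by an unknown mechanism. Expect about 5 mM at 1 mM ATP, and perhaps 10–20 mM at 4–8 mM. Lost membrane potential does not explain the collapse beyond it.

Please use magnesium acetate and regenerate with creatine phosphate and creatine kinase. About 3 mM sulfate or phosphate halves uptake, as does just 20 µM phosphoenolpyruvate. At every ATP concentration, titrate chloride over 0–100 mM against acetate, with bafilomycin blanks. Report each optimum, and attach to any Km the chloride concentration at which it applies.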